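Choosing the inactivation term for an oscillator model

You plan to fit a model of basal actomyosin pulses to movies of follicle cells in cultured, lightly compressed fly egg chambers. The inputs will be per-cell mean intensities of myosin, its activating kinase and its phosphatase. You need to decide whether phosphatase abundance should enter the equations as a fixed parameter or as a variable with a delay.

A quick fit would treat the phosphatase as fixed and omit a real delay. Its basal average barely varies, yet at the myosin patch it oscillates with myosin's period, about a minute later. Measure both proteins in a small medial region on that patch, held stationary relative to the cell, and compare with the cell means. Using bleach-corrected, mean-normalized local traces, find the τ maximizing corr[myosin(t), phosphatase(t + τ)]. Make phosphatase at the patch a variable, and require the model to reproduce that lag.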